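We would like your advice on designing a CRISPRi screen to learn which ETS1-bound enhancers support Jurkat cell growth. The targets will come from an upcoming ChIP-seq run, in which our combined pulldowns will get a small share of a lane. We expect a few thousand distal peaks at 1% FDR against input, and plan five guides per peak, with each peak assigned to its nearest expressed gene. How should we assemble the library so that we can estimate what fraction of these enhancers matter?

Settle which peaks deserve guides first. In lightly sequenced Jurkat ETS1 data, roughly a quarter of significant peaks have no overlap with DNase-sensitive regions from primary CD4+ T cells. Almost all are distal, so they will make up an even larger share of your targets, and most fail ChIP-qPCR. Including them would spend guides on doubtful sites and distort the fraction you want. Most are probably false calls that escape the FDR, but they may also be just the lowest scorers, so let a small experiment choose how to trim.

1. Download a primary CD4+ T cell DNase map. It serves for Jurkat, and comparing it with a Jurkat map will reveal any sites open only in the line.
2. Mark whether the best window of each peak, about 250 bp, directly overlaps a sensitive region.
3. With all distal peaks still in hand, compare the score distributions on and off the map.
4. Pick about ten off-map distal peaks from low to high score, and ten on-map distal peaks with the same scores. Without matching, you can't tell whether the map adds anything to a cutoff.
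5. Measure them by qPCR in two new ChIPs, along with two negative regions. Divide each site's mean input-normalized enrichment by the negatives' mean, and accept ratios of two or more.
6. If only on-map peaks pass, restrict the library to peaks on the map. If passing tracks score in both sets, or both mostly fail, raise the score threshold. If off-map peaks often pass independently of score, switch maps or keep overlap purely as a label.
7. Retain any site that reproduces in independent ChIPs and is lost when ETS1 is depleted, wherever it lies.

For data like yours, budget on using the overlapping set. Most of it, though not all, should validate, at the price of a few real sites left out. Once the qPCR has fixed the list, assign genes, design five guides per retained peak, add nontargeting controls, and use the number of retained peaks screened as your denominator.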